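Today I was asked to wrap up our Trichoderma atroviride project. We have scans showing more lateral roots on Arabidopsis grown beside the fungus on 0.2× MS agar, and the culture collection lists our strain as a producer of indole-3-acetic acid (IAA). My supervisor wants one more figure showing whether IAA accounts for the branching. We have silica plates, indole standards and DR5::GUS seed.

Ordinarily I'd find an IAA-level spot in a broth extract, but a broth producer may make nothing detectable in dilute MS, even with tryptophan, while still branching roots. So I'll extract parallel potato dextrose and 0.2× MS cultures, with and without 10 mM tryptophan, plus blanks. Because other metabolites co-migrate, my spot must match IAA's van Urk–Salkowski colour and strengthen with tryptophan, and its extract must activate DR5::GUS. A broth-only positive would leave IAA on our plates unsupported, though trace or root-induced production would remain possible.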